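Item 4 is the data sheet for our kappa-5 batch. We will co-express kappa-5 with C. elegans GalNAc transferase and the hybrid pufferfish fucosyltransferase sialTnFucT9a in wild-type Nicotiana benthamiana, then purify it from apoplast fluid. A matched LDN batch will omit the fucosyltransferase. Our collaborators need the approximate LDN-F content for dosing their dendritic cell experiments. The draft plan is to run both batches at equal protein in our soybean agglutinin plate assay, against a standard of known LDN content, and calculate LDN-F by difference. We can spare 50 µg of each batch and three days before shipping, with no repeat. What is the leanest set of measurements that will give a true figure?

We would be attributing every lost unit of soybean agglutinin signal to fucosylation, so we need to consider what else changes terminal GalNAc between batches. Fucose can weaken lectin binding to LDN, but making less LDN would look identical. Adding another construct could lower GalNAc transferase expression, and equal protein loading does nothing to equalise glycan composition.

The apoplast gives us a second problem. Wild-type N. benthamiana has hexosaminidases there that can trim exposed LDN, and fucosylation may protect against that trimming. Our LDN batch would then show only what survived, while the other could retain substantial LDN-F with little difference in lectin signal. The subtraction could therefore err in either direction. A known LDN standard calibrates the plate but cannot show that both batches contain the same total of LDN plus LDN-F.

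We therefore need to measure the product in the batch being dosed. Total fucose would mislead us because plant glycans carry core α1,3-fucose, which also blocks PNGase F. PNGase A will release them from peptides, and MALDI of these neutral glycans gives proportions adequate for approximate dosing. Mass alone remains ambiguous, since GalNAc and GlcNAc weigh the same and a fucose could sit on the core or an antenna. A broad-specificity hexosaminidase resolves this by removing unsubstituted terminal residues while leaving LDN-F intact. Our 50 µg should suffice, and the digests fit into three days, though tightly.

We will replace the lectin subtraction with MALDI-MS of the LDN-F batch alone. Digest its 50 µg with trypsin, release glycans with PNGase A, and measure aliquots with and without a hexosaminidase that removes both GalNAc and GlcNAc. Report the approximate percentage of glycans carrying resistant LDN-F alongside protein concentration. We can be reasonably confident in that as a semiquantitative figure.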